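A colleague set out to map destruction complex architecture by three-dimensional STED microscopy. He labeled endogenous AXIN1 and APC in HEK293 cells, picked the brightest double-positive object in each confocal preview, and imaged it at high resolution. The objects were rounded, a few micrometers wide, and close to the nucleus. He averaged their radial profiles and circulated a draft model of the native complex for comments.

Published now, this model could present a viral protein aggregate as the native destruction complex and greatly overstate its size. HEK293 cells permanently express adenoviral E1B-55k, which draws AXIN1, APC, DVL2 and tankyrase into a perinuclear body without any overexpression. There is generally one, measuring 1–4 µm, and choosing the brightest object would favor it. Sharper images cannot reveal a component that was never labeled.

The bodies are not equally evident in every laboratory, and nearness to the nucleus is insufficient evidence, so he should test his own material.

1. He should label E1B-55k alongside AXIN1 and APC. If antibody hosts conflict, he can use direct conjugates or pair E1B-55k with AXIN1 on parallel coverslips.
2. He should sample whole cells regardless of spot brightness and derive the E1B-55k threshold from cells without the protein.
3. He should segment E1B-55k as a volume and fill its cavities. STED may resolve the shell, roughly 200 nm thick, making the AXIN1 core appear to lack overlap. The margin should match his resolution and registration error. Since the rule has no benchmark, he should examine the overlays.
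4. Objects overlapping the filled mask belong in a separate E1B-associated category. He should set them aside before detecting weaker foci, and never average the two categories together.
5. He should run two independent E1B-55k siRNAs and a control, confirming depletion by immunoblot after about 72 hours. Dependent bodies should become much rarer as their contents disperse. Any residual E1B-55k rods also need masking.
6. He should tabulate aggregates, other foci and diffuse signal across at least 100 cells per condition.
7. He should repeat the imaging in an unrelated, WNT-competent line lacking E1B-55k, because no mask restores sequestered protein to the cytoplasm.

Any model of native architecture should rest on that last dataset, with its foci still described as candidates.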